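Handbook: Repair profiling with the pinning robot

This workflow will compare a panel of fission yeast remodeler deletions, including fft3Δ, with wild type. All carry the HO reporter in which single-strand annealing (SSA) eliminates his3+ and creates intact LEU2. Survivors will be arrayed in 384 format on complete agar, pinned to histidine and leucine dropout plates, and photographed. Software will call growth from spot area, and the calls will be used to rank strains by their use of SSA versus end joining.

The camera measures growth, which can disagree with the DNA. On ordinary replicas with this reporter, most or all fft3Δ double negatives carry the SSA product. Software that calls such spots end joining would report a false pathway switch. For pinned arrays and the other strains, check the agreement as follows.

1. Set the software to label His− Leu− positions as unassigned, and keep the complete-medium source plates. They hold the cells you will need.

2. Draw 10–20 of those positions at random per strain, including wild type, and streak to single colonies. Random selection avoids favoring large spots, and streaking separates mixtures.

3. Amplify and sequence LEU2 and the cut site beside parental and Leu+ controls. This step matters most, because the junction identifies the product regardless of spot size.

4. Assign SSA where LEU2 is rebuilt and the intervening DNA is absent. Assign end joining only on seeing its junction. Leave failed amplifications unassigned, since a missing band identifies neither.

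5. For each strain, calculate f as the fraction of tested double negatives with the SSA product. For a representative sample, corrected SSA = image-scored SSA + (f × double-negative positions). Correct for uninduced background, and report a binomial interval for f because the sample is small.

6. Do not substitute a later photograph for sequencing. In fft3Δ, the mismatch occurs even with seven days of colony growth and two on replicas at 30°C. Longer incubation is worth trying when investigating the growth failure, but it may not rescue growth.

7. Keep survival and any timing measurements apart from junction type. Expect fft3Δ to survive less well and form product later than wild type, neither of which implies more end joining.

Accept the automated calls for strains whose junctions match their phenotypes, and rank all the others by their corrected counts.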